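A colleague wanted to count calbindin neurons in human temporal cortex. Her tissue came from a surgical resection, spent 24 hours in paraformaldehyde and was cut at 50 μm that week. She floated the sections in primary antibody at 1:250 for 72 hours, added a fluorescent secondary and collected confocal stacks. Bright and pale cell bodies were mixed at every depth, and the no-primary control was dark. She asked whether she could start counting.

She can. Pale cells would deserve suspicion in brain stored in fixative for years, where one incubation can leave labeling faint and confined to the surfaces. Such tissue benefits from ultraviolet exposure beforehand and one or two extra 72-hour rounds of fresh primary. Her tissue, however, was fixed for a single day, so prolonged cross-linking is not at issue, and the bright cells in the interior confirm that antibody arrived there. Neurons normally differ in calbindin content. She should set a consistent threshold against her control and count the stacks she has.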